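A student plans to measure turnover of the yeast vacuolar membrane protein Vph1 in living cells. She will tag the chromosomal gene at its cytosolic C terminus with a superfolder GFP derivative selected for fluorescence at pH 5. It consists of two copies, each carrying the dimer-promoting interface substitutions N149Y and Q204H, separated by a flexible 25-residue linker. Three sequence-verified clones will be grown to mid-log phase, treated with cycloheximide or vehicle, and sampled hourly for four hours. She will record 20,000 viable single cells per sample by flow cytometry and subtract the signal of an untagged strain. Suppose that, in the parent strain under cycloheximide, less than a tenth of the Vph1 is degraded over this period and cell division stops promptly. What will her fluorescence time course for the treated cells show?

Cycloheximide stops new protein synthesis, so fluorescence per cell can then fall through loss of the fluorophore or dilution by division. Here division stops promptly, and less than a tenth of native Vph1 is degraded.

Could the dimer-promoting substitutions link neighbouring Vph1 molecules and make the fusion behave differently? That would require the GFP units to find partners on other tags. Each already has a partner on a flexible 25-residue tether, at an effective concentration of very roughly millimolar, so pairing within the tag is strongly favoured. Occasional bridging would not remove fluorescence either. Even tag delivered into the vacuole would tend to keep glowing, because this GFP tolerates acid and its fold resists proteases.

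The treated cells will therefore show an essentially flat time course, with background-subtracted fluorescence at four hours roughly 90–100% of its starting value in all three clones. There may be a slight early rise as GFP made just before treatment finishes maturing. The trace will be consistent with a long-lived protein and will show too little decay to fit a half-life.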